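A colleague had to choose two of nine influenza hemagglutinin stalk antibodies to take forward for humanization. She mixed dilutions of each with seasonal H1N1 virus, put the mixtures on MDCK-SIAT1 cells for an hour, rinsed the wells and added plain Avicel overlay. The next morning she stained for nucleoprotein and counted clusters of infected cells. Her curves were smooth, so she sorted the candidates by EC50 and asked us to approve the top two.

The selection should wait, because the antibodies were absent while the clusters grew. A countable cluster requires spread as well as entry, and a stalk antibody can owe most of its potency to limiting spread. Rinsing it away can inflate the EC50 roughly tenfold. That penalty need not be equal across candidates, so the best one could be sitting halfway down her list.

She should repeat the titrations with each antibody in the 0.5% Avicel overlay at its full final concentration. After 16 to 20 hours, she should count only foci of at least five infected cells, having fixed that cutoff beforehand. Percent inhibition is 100 × (1 − treated foci / untreated foci), and fitting it against log concentration gives the EC50s to rank.

Preincubation may prove unnecessary, but support for dropping it is narrow. She should retain it unless triplicate comparisons show that, for each candidate, overlay-only and continuous exposure agree. The final shortlist should state when antibody was present and what counted as a focus.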